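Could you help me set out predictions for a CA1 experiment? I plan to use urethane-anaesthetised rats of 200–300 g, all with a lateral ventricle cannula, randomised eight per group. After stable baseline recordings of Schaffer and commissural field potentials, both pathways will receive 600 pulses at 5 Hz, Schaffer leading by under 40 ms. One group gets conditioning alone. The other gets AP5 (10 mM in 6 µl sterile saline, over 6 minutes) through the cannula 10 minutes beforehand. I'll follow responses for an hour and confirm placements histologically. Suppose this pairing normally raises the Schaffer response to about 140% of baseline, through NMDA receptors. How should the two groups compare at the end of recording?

The field EPSP slope mainly reflects AMPA receptor current, so AP5 should leave baseline transmission largely intact while preventing induction. The dose is 60 nmol, giving roughly 200 µM in 300 µl of cerebrospinal fluid. Tissue levels will be lower, but the hippocampus borders the ventricle, making effective block after ten minutes likely.

Only the drug group receives fluid, so the infusion itself could conceivably suppress potentiation. However, 6 µl is roughly 2% of cerebrospinal fluid volume, and 1 µl per minute is below its normal production rate. That is very unlikely to abolish a 40% increase, and cannula injury is common to both groups. Appreciable pressure damage or electrode movement should also show in responses before conditioning. A saline group would formally exclude this possibility, but does not change the prediction.

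At one hour, the Schaffer response should be about 140% of baseline with conditioning alone and near 100% with AP5. If NMDA receptors were unnecessary, both groups should approach 140%. Unchanged responses between infusion and pairing would support blocked induction over depressed transmission. Any NMDA-dependent commissural change should also disappear, although its direction does not follow from the stated premise.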